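A procedure can miss whatever lies behind an unbroken boundary. In sputum RNA preparations, bacterial DNA escapes a column meant to remove it, probably because the bacteria survive the solution that bursts human cells. Cracking them first with ceramic beads allows the DNA to be caught.

Likewise, a reagent aimed at the inner face of a membrane transporter can seem a weak inhibitor simply because little gets inside the cell. Adding enough detergent lets it through and reveals its full effect.

**Exercise.**

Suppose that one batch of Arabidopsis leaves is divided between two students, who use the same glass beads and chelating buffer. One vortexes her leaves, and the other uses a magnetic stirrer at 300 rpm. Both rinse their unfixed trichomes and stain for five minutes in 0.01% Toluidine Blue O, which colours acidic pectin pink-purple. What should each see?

**Solution.** The samples differ in how roughly they are handled, which can change how much of a target is reachable. Vortexing probably does what the ceramic beads and detergent do, while stirring leaves cells closed. The stirred sample will therefore seem poorer in pectin, despite coming from the same leaves.

Expect mostly pink-purple trichomes after vortexing and mostly clear or faint ones after stirring. These need no forcing open, because they stain given time. Leave stirred trichomes in the dye for 60 minutes, in the dark at room temperature, and release any samples to be compared in the same way.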